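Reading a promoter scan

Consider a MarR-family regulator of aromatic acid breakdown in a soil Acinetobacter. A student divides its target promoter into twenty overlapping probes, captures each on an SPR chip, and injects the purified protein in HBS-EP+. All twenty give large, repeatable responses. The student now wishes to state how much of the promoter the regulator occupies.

Such responses arise from mass accumulating on the chip. Without reductant, a lone cysteine in each subunit can join neighboring dimers, and the resulting multimers probably swamp the operator's signal. Uniform binding therefore cannot establish coverage.

Any cysteine-containing regulator should be diluted and run in fresh 1 mM DTT from the outset. Here, the student should pre-reduce the stock and rescan with DTT, leaving concentration and salt unchanged and adding no competitor. If only a few probes remain positive, oxidation was the likely mask. How often this happens is unknown, so the comparison matters.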